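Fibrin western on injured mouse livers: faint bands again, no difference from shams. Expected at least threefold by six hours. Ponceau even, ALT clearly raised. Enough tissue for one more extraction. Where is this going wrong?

Most likely you're discarding the fibrin with the pellet. Cross-linked fibrin barely dissolves in RIPA, so cleared lysate mostly shows fibrinogen, however even the Ponceau.

Next likeliest is an antibody that can't distinguish fibrin from fibrinogen or doesn't recognise it denatured. Finally, deposition may be low at six hours, since ALT only establishes injury.

Before using the last tissue, clot some mouse plasma with thrombin and calcium, and take it through these steps alongside any saved pellets:

1. Homogenise cold, using 30 to 50 mg for liver, in RIPA with protease inhibitors, 5 mM EDTA, 10 U/ml heparin and 100 mM aminocaproic acid to limit clotting and lysis.
2. Spin at 16,000 g for 15 minutes, keep both fractions and wash the pellet three times.
3. Dissolve it in 8 M urea, 2% SDS and 40 mM DTT, shaking at 37°C for several hours or overnight. Don't boil urea samples.
4. Load equal tissue equivalents on a reducing gel, with unclotted plasma as a specificity control.
5. Probe with a fibrin-specific antibody such as 59D8, expecting the beta chain at roughly 52 to 55 kDa.

A blank clot lane means extraction or detection still needs fixing. If the clot works but the livers stay flat, immunostain any fixed tissue, and try 24 hours in the next cohort. If you perfuse before collection, also snap-freeze a few injured and sham livers unflushed at six hours, in case loose early clots are washing out.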